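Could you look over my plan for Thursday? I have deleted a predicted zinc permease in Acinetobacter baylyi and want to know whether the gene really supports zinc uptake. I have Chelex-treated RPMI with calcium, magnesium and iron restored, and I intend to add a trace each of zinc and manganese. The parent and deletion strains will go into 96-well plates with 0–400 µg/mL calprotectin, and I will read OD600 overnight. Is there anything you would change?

Yes. Run your main series with 25 µM final MnCl₂ and no added zinc. Calprotectin captures both metals, so with only traces your parent will starve for manganese despite its working permease. Both strains could stall together, hiding a real defect.

Your top dose binds about 17 µM manganese (400 divided by 24), so 25 µM leaves a surplus. Mix four parts medium with one part protein in buffer containing 3 mM CaCl₂, which supports tight binding. Dilute overnight cultures 1:20 into unsupplemented Chelex-treated RPMI for an hour, then 1:50 into the wells.

Alongside, run series with neither metal, 25 µM zinc alone, and both. Inspect the curves, then divide each reading at 10–12 hours by that of the same strain and medium without calprotectin. An uptake mutant should lag with manganese alone and recover with zinc. Confirm this with TPEN in rich medium, including zinc rescue and complementation.

Results differ between labs, so use your first plate to check doses, timing and manganese tolerance.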